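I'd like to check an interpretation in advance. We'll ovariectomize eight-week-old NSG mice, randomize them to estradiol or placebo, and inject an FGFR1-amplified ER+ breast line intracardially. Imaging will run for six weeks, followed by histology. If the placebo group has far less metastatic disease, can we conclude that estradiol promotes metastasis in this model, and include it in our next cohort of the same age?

Using one cohort's hormone response to plan another is risky when the hosts differ, since dependence reflects the animal as well as the cells. In particular, mice older than a year can develop ER+ metastases in brain and body without supplementation, even with their ovaries removed, so results from young animals would understate their burden.

Your mice, though, stay young throughout, and you are applying the answer to others of the same age. These are the conditions in which the standard comparison works. Provided that the difference is statistically convincing and histology agrees, conclude that estradiol promotes this line's metastasis in young ovariectomized NSG mice, and supplement the next cohort as planned.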